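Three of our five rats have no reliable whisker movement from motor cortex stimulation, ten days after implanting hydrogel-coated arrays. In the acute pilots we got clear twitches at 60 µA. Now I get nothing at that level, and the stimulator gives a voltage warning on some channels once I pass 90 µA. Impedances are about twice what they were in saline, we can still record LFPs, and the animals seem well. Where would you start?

I'd start by checking delivered current and anaesthetic state. My best bet is that the tissue response has raised both threshold and impedance, so the stimulator runs out of voltage before you reach threshold. Doubled impedance is unremarkable at ten days, and LFPs don't prove that a contact can stimulate.

Compare a responder and a non-responder on an isolated oscilloscope, measuring electrode voltage and current through a 1 kΩ series resistor. Drooping current confirms a compliance limit. A large initial voltage step suggests tissue or connection resistance, while a steeper ramp suggests coating deterioration. If all channels look poor, check the return and try a larger one.

If 60 µA arrives intact, test awake or under the pilot anaesthetic, since isoflurane strongly suppresses evoked movement. Try 13 cathodic-first biphasic pulses at about 300 Hz and 200 µs per phase, using video or whisker pad EMG. Where voltage is limiting, try 400 µs, ramping from a lower current and staying within your contacts' charge limit. Judge that limit from polarisation in the animal, since tissue lowers it and, for PEDOT/PVA-taurine coatings, drying and ethylene oxide sterilisation may already have reduced it.

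If they still don't respond, map every channel and compare coordinates and depths with the responders. Neck or forelimb movement suggests misplacement, and penetrating contacts that miss layer V need more current.

Retest weekly before excluding anyone, as thresholds may improve over weeks three to four. For persistent failures, check placement histologically and retest the explanted arrays in saline.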